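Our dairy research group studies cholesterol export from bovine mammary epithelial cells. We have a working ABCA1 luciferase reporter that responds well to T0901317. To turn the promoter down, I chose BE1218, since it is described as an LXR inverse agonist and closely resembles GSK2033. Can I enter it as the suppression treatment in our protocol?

Measure its direction first. Related LXR ligands recruit different coregulators despite sharing a label. On limited evidence, BE1218 partially activates ABCA1 reporters in astrocytoma cells while GSK2033 suppresses them, and bovine cells could differ again. Titrate both in your cells and medium, initially up to 1 µM, alongside vehicle and T0901317. Calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle). Assign a compound to suppression only if its working dose scores negative beyond replicate error in healthy cells. Use SRC1 coactivator recruitment to LXRβ as supporting evidence, letting the cellular response decide.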